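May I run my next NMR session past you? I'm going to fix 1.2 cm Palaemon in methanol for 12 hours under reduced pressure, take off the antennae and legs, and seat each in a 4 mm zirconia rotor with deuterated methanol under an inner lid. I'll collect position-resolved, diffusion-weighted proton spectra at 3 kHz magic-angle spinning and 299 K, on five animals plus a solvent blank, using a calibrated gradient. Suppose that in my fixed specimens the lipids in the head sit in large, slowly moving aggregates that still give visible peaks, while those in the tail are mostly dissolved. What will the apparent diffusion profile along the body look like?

I'm thinking first about what this method usually handles, which is small tissue pieces, gels and swollen resins. It relies on the material staying put, giving narrow enough lines, and sitting within a reasonably uniform gradient. Visible peaks are given here, so I need to examine the other two properties.

Could spinning rupture the shrimp or squeeze out its contents? At 3 kHz and a radius of roughly 1.5 mm, the acceleration is about 50,000 g. That sounds severe, but the animal is fixed, enclosed in cuticle, immersed and supported by the rotor wall. The density difference from the solvent produces stresses of only a few tenths of a megapascal at most, roughly. Some compression or leakage is plausible, but the force is radial, while position and diffusion are encoded along the axis. Erasing the contrast would require wholesale lengthwise mixing, which seems unlikely. I would still inspect each animal afterwards.

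Methanol is also less viscous than water and dissolves some lipids, so the mobile fraction may not stay put. With a rough coefficient of 5 × 10⁻¹⁰ m²/s, it travels about 2 mm in an hour, and less through tissue. That could soften the boundary and add a fast component in the head, but the large aggregates would stay there and dominate its slow decay.

A 1.2 cm body may also extend beyond the most uniform gradient region. A 10–20% shortfall would lower apparent coefficients at the ends by roughly 20–35%. However, aggregates ten times the radius of a dissolved lipid diffuse about ten times more slowly, so this would not reverse the pattern.

I expect low apparent lipid diffusion in the head, rising through a transition to clearly higher values in the tail, plausibly by severalfold to an order of magnitude or more. Solvent and small-metabolite peaks should give much flatter profiles, so I would fit the lipid resonances separately.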